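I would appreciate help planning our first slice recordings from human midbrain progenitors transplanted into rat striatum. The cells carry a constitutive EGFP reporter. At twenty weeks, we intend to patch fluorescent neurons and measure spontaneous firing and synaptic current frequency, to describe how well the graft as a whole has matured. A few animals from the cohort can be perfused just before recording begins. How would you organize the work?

Use the perfused animals to learn what share of the graft's neurons you can see. In human cortical progenitor grafts in mouse cortex, some neurons have little or no EGFP despite a safe-harbor knock-in, and fluorescence-guided patching misses them. That knowledge comes from looking at stained tissue without counting cells. Your cell type, host and graft age differ, so assume neither complete labeling nor reporter loss.

1. Cut fixed 18 µm sections spanning each graft.
2. Block with 10% goat serum, 0.5% BSA and 0.3% Triton.
3. Incubate overnight at 4 °C with STEM121, for human cytoplasm, and a MAP2 antibody raised in a different species, for neurons. MAP2 does not show functional maturity.
4. Apply red and far-red secondaries for 1 hour at room temperature. Leave green for native EGFP, since that is what you will see at the rig.
5. Hide the green channel and mark the double-positive neurons. This step matters most, because choosing cells with EGFP visible would draw you toward the bright ones.
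6. Reveal green and score each marked neuron as bright, dim or negative. The missed fraction is the number of dim and negative neurons divided by all marked neurons.
7. When recording, fill cells with Alexa Fluor 594. Fix the slices and confirm human origin with STEM121 in far-red.

The stain needs fixed tissue, so it cannot lead you to dark cells in a living slice. Likewise, proving that every patched cell is human tells you nothing about the activity of those you passed over.

Score the sections before your first recording day, and patch as usual if nearly all the marked neurons are bright. With anything less, report firing and synaptic rates for EGFP-positive neurons and put the missed fraction beside them.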